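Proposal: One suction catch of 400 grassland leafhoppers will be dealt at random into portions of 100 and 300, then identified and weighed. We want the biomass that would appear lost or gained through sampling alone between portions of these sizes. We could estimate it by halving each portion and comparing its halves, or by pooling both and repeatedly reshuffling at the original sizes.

Review: Pooling the samples being compared makes me pause, because any real difference between them can end up labelled as noise. Across years, a shuffle that keeps the totals swallows a true decline in this way.

That requires a real difference, however, and these portions come at random from a single catch. Their unequal totals are your own choice, and each reshuffle simply repeats the way they were made. Halving would describe smaller samples, which miss more species. Use the second method: redeal into 100 and 300 a few thousand times, partition each pair, and report the distribution of losses and gains.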